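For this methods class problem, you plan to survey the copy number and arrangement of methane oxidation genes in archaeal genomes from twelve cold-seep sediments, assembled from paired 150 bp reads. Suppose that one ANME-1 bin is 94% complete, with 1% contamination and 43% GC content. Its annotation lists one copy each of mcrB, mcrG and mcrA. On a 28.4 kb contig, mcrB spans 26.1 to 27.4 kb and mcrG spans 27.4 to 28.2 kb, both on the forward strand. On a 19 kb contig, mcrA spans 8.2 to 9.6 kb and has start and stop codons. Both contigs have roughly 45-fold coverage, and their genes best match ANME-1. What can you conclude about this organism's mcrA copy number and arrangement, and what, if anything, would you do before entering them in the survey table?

The tempting entry is one mcrA, located apart from mcrBG. But counting annotations assumes that every copy assembled separately, and 150 bp reads often cannot resolve near-identical copies.

In ANME-1, the usual order is mcrB, mcrG, mcrA. Your first contig ends only 28.4 − 28.2 = 0.2 kb after mcrG, just where mcrA should be starting, so its absence from that annotation tells you little.

Could the two contigs simply join to complete the operon? Not as assembled. The annotated mcrA has 8.2 kb on one side and 19 − 9.6 = 9.4 kb on the other, so it cannot directly follow this mcrG in either orientation.

Could it belong to another organism? Matching coverage and taxonomy argue against an unrelated contaminant, although a related strain or a misjoin remains possible.

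Do the bin statistics establish a single copy? They do not, because completeness and contamination come from marker genes and can miss one lost duplicate. Nor does 45-fold coverage, since a short doubled stretch barely changes a contig's average.

That leaves a truly split operon, or two similar copies, one following mcrG and one elsewhere, whose shared sequence broke the assembly. Duplication would explain both the isolated gene and the position of the break. I therefore favor two copies, with moderate confidence, although only one is demonstrated.

Before entering a number, map the reads back and make two checks. First, see whether the last 0.2 kb and the read pairs extending from mcrG lead into mcrA, while other pairs tie mcrA to its flanks on the 19 kb contig. Second, compare depth across mcrA with those flanks, expecting about 2 × 45 = 90-fold if two copies collapsed. Until then, record “at least one mcrA, possibly two; mcrBG at contig end; arrangement unresolved.”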